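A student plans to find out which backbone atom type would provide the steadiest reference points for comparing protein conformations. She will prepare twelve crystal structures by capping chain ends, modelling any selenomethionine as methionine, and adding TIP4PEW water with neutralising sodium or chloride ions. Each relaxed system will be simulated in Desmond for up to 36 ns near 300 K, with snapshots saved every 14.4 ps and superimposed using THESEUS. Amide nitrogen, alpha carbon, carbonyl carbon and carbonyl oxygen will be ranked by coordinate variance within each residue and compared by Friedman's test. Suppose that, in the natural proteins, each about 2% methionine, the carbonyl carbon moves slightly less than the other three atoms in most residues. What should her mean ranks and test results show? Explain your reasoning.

Let's follow one protein through the procedure. It starts in its crystal conformation, has any selenium replaced by sulfur, gains end caps and is surrounded by water. It then relaxes and jostles near 300 K. Is it still a fair stand-in for the natural protein when we measure it?

The selenomethionine swap could disturb its packing, but sulfur is only slightly smaller than selenium, with bonds to carbon roughly 0.15 Å shorter. The side chain can absorb that within picoseconds to nanoseconds. The swap also restores the natural residue and affects at most about one position in fifty. To change our answer, it would have to reorder backbone atoms across much of the protein, which is implausible.

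Next, the protein loses its crystal contacts, so its loops and ends may drift, and 36 ns won't capture its slower rearrangements. However, those movements carry a residue's four atoms largely together, and we rank within residues. The fast local motions that help separate them are sampled many times across up to 2,500 snapshots. A few wandering loops would add noise without erasing a preference present in most residues.

Does it matter that the carbonyl carbon's advantage is slight? Ranking discards the size of a difference and keeps its consistency, so a small advantage repeated over a hundred or more residues produces a strong signal.

We should therefore see the carbonyl carbon with the lowest mean rank, clearly below the no-difference value of 2.5, and significant Friedman tests in most or all of the twelve proteins. Oxygen will probably rank highest because it swings furthest when the peptide plane rocks. Pairwise comparisons should support the carbonyl carbon, though its gap from nitrogen may be narrow. It would be her steadiest reference atom, by a small margin in actual distance.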